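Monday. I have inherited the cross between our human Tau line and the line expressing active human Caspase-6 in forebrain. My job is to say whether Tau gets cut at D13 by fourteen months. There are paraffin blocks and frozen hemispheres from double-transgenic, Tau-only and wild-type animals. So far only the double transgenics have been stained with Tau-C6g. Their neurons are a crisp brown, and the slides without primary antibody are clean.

Brown deposit forms wherever the primary antibody sticks, whatever it has stuck to. In paraffin sections, Tau-C6g sticks to something unidentified even in wild-type mice, whose Tau lacks the epitope. That could explain everything on these slides, and omitting the primary only checks the detection reagents. I will record them as immunoreactivity and put the question to a denaturing western, where I can see size and compare against known cleaved Tau.

First I need lysates, so I will homogenize frozen tissue from all three genotypes in RIPA with protease and phosphatase inhibitors.

The standard matters most. I will give 200 ng of recombinant human Tau one-hour and four-hour digests with 330 ng of active Caspase-6 at 37°C, saving some undigested.

Would the antibody see cut Tau from brain, though? It can fail to, so I need that control too. I will heat Tau-only lysate at 95°C for five minutes and spin it to remove endogenous caspases. Then I will acetone-precipitate the supernatant, resuspend it in caspase buffer and digest 100 µg likewise.

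The controls go on SDS-PAGE beside 20 µg of each lysate. Tau-C6g goes on overnight at 4°C, diluted to recognize digested but not intact recombinant protein. A light-chain-specific secondary will avoid mouse heavy chains near Tau. Parallel blots get total Tau and Tau12, which spans the cut. Losing Tau12 while keeping total Tau would indicate that my digests worked.

I will accept a Tau-sized band only if wild-type brain and intact recombinant Tau lack it, and credit Caspase-6 only if it exceeds the Tau-only level. No band means "inconclusive", especially if my brain digest is blank too. This blot is still unproven for cleavage in vivo.

The evidence against staining covers just one protocol. I could revisit sections under other conditions, provided wild-type tissue comes out blank and preadsorption removes the signal.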